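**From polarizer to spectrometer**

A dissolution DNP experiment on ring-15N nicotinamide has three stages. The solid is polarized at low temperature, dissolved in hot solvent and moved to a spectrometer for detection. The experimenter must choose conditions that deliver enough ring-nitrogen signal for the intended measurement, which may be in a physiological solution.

The starting choice is aqueous transfer at pH 12–13. Although a pKa near 3.4 makes neutral buffer appear harmless, one setup loses the whole ring signal that way and retains it in base. Deuterated solvent and a transfer magnet do not prevent that loss. Any neutralization belongs immediately before acquisition and consumes roughly 80% of the polarization. Since findings differ across laboratories, compare both routes at equal EDTA, volume, path and delay, counting the acid step. Adopt base when it is clearly superior and sufficient, and neutral medium when its signal is usable and at least equal.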